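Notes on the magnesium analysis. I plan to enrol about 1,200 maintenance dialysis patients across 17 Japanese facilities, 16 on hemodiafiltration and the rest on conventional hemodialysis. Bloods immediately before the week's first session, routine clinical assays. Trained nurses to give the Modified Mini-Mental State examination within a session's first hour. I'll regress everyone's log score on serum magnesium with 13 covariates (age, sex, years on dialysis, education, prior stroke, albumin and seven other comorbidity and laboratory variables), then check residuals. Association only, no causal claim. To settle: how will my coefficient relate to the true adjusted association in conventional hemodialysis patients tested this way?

My first thought is that two treatments are being pooled. Hemodiafiltration clears larger solutes better, and patients selected for it may differ in nutrition and general health, so it could be linked to both magnesium and cognition. But I read the plan as 16 patients out of about 1,200, or 1.3%. With a similar spread of magnesium, they carry about that share of the slope: if their association were zero, the coefficient would shrink by roughly 1%, and if it were completely reversed, by roughly 3%. To matter, they would need extreme values of both magnesium and score. That seems unlikely, since magnesium is a small ion whose removal depends largely on the dialysate concentration under either treatment.

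Next I ask whom the test was built for. The Modified Mini-Mental State examination was developed for dementia screening in older adults, and it assumes an alert person who understands the language and can see, hear and use a pen. With a Japanese version, most dialysis patients meet those conditions, although a needled arm and a busy unit may cost some points. Testing in the first hour limits the effects of fluid removal, and the target is explicitly patients tested this way, so those conditions are part of the quantity being estimated.

I also wonder about the score's ceiling. Younger, unimpaired patients will bunch near 100, and taking logs lengthens the lower tail, so the residuals will probably be left-skewed. With 1,200 patients, that calls for robust standard errors and a look at very low scorers, but the slope still estimates the adjusted linear association with log score.

I therefore expect the coefficient to match the true adjusted association in conventional hemodialysis patients closely, within ordinary sampling error and with negligible distortion from pooling. Refitting without the 16 hemodiafiltration patients should barely move it.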